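An acceptance rule written for textbook specimens throws away the real ones that don't resemble them. Consider recording proton currents from certain tiny immune cells in mouse tumours. Convention requires a sizeable current that reverses at the predicted voltage. But these currents are so small that electrical leak shifts the apparent reversal, and many valid recordings would probably be refused. The remedy is to admit them and establish identity another way, through their response to acidity and a known blocker.

Now let's move to a water laboratory.

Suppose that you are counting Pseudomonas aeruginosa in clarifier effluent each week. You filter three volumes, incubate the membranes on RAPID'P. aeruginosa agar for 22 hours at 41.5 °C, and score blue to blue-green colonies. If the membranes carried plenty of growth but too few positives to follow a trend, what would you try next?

Notice that one visible trait decides what counts, and nobody examines the remainder. Whenever a class of true cases lacks such a trait, that whole class disappears. Your colour requirement does what the reversal requirement did, and you would report cleaner water than you have. Filtering more would preserve the bias.

The analogy can't tell you which colour is missing, so I will. Most true colonies from effluent have a brown tinge, and only about a fifth of the purely blue or green ones are P. aeruginosa. Call blue, green, brown and their mixtures presumptive.

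Your second test is cheap. Streak each presumptive directly onto the same agar and repeat the incubation. About a quarter won't regrow, perhaps because the membrane had sheltered them from selective agents, though that is untested. Nearly every true P. aeruginosa will, so count those that return in one of those colours.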